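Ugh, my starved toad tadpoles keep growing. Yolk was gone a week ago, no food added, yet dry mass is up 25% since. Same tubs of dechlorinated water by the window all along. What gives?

They're almost certainly eating. Tubs by a window grow a film of algae and bacteria, and toad tadpoles graze it well before it looks green. They can't gain dry mass without taking something in, and some of your 25% may simply be full guts.

To check, wipe a tub wall with white tissue and look at a few tadpoles from below under a dissecting scope, opening the belly of a euthanized one if the skin is too dark. Green or brown slime, packed gut coils and fresh feces a week after the yolk ran out would settle it. Count heads too, because the next likeliest meal is dead siblings, and losing the smallest animals also raises the mean. If the guts are empty and everyone is there, redry your samples at 60 °C to constant weight and cool them in a desiccator, since bigger samples can stay damp.

For the next run, move away from the window to dim room light on a 12:12 cycle at a steady temperature. I'd avoid total darkness, which disrupts their daily rhythm and won't stop bacteria. Rinse the tadpoles and transfer them daily into scrubbed, dried containers of fresh dechlorinated water, and store that water covered and dark so it doesn't grow algae itself. House them singly in cups of about 100 to 200 mL if you can, or remove any dead promptly. Even in water that looks clean they may swallow microbes and debris, so check guts at each sampling, starting before the yolk is gone. If they still have full guts or produce plenty of feces after a couple of days, add a mesh floor so they can't re-eat it, filter the water at 0.2 µm, and check again.

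Take your baseline at about Gosner stage 25, once the yolk is gone, and clear guts for 24 to 48 hours before every weighing. Inspect guts before that step, since clearing hides the signs of feeding but leaves any tissue built from it. Pools of five to ten help if individuals are near your balance's limit. Keep one window tub for comparison, and you should see the clean group losing dry mass within a week. The current batch can't count as starved, and since the next should be, agree on a humane endpoint before you start.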